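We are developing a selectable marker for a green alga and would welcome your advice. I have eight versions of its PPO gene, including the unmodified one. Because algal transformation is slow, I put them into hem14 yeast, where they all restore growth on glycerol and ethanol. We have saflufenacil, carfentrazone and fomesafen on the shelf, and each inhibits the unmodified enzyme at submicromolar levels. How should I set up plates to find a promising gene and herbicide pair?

Yeast growth responds to the herbicide that reaches PPO inside the cell, which may be very little of what you put in the agar. Plates can require hundreds of times the enzyme IC50, and the best pH differs between compounds. With modest doses on one medium, all eight genes could look like good markers.

For a weak acid, entry probably follows the uncharged fraction, 1/(1 + 10^(pH − pKa)). Saflufenacil, with a pKa of 4.4, is about 96% uncharged at pH 3 but only 2.5% at pH 6. Carfentrazone is weaker in acid, however, so you cannot simply acidify everything.

1. Autoclave your glycerol-ethanol agar, let it cool, and only then adjust separate portions to pH 3 and pH 6. Hot acid breaks down agar.
2. Dissolve each herbicide at 100 mM in DMSO, noting whether the carfentrazone is the ester or the acid.
3. Begin with 5 mL of saflufenacil stock per liter at pH 3 (500 µM) and 1 mL of carfentrazone stock per liter at pH 6 (100 µM). Look for precipitate.
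4. Make solvent controls for every condition, initially 0.5% DMSO at pH 3 and 0.1% at pH 6. These must support all eight strains but not an empty-vector strain.
5. Titrate each herbicide against the unmodified gene in twofold steps at both pH values, and select conditions that almost eliminate growth. This step matters most, because the starting figures rest on qualitative evidence from one plant enzyme in one yeast background.
6. Under those conditions, compare about four biological replicates of each version, each relative to its solvent control.

Fomesafen may fail to suppress the unmodified strain at either pH, even at 500 µM. In that event, evaluate it with enzyme assays. Finally, establish the selection dose in the alga itself, since yeast doses neither rank herbicide potency nor carry over to another organism.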